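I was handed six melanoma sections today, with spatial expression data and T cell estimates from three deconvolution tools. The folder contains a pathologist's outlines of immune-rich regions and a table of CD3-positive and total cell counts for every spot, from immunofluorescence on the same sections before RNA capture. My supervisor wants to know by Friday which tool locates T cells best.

The usual approach is to label spots positive or negative and score each tool against those labels, and its weak point is where the negatives come from. When they are simply whatever lies outside the outlines, an overlooked infiltrate becomes a patch of wrong labels, and the tool that finds it loses marks. In that case I would want the disputed spots regraded blind, mixed with outlined and random controls.

Here, though, every spot has a CD3 count from the same section. A low value is a measurement, made independently of the RNA and of where anyone chose to draw. An infiltrate outside the outlines still appears in the table. I have no need for a second reader, and I can run an ordinary benchmark against the stain.

1. I will join the counts to the predictions by spot barcode and make the routine check that image and array line up. Spots that are off the tissue or contain no cells will be dropped for all tools alike.
2. I will divide CD3-positive cells by total cells to get each spot's measured T cell fraction.
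3. Before looking at performance, I will fix the fraction that counts as T cell rich. Spots at or above it are positive, and the rest are negative.
4. I will sum each tool's T cell subtypes so that its estimate matches what CD3 marks.
5. For each section, I will compute AUROC and average precision wherever both classes occur, noting the share of positive spots because average precision depends on it. I will also compute the Spearman correlation with the measured fraction.
6. I will compare tools within each section and show all six sets of differences, since neighboring spots are not independent replicates.

If a tool predicts many T cells where the stain shows few, that counts against it. The outlines can go on the figures for orientation. On Friday I will recommend the tool that leads consistently, or report that they are too close to separate.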